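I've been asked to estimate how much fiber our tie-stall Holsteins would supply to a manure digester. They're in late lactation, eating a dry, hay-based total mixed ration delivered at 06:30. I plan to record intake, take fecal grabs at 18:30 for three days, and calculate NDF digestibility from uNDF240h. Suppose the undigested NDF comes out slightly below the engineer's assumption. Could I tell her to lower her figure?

The digester will receive everything passed around the clock, whereas I'd be seeing the same few minutes of each day. If a stream's composition has a daily rhythm, a fixed appointment inherits whatever excess or deficit belongs to that hour. Three matching evenings wouldn't reveal it.

Fecal uNDF240h does have such a rhythm, probably from the uneven push of meals and rumination. My samples would come 12 hours after feeding, when feces tend to be rich in marker. That raises calculated digestibility, perhaps by one to three points, and so shrinks my estimate of the fiber excreted. I could talk her into planning for too little.

So a small shortfall wouldn't justify a change. For cows given a dry ration once each morning, the marker and the digestibility derived from it tend to be near their top at 12 hours and at their bottom in the first four. I'll keep 18:30, add a collection at the next 06:30 delivery, and average each pair over the three days. That should land nearer the daily mean. If I can manage only one visit a day, I'll make it 14:30, eight hours after feeding.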